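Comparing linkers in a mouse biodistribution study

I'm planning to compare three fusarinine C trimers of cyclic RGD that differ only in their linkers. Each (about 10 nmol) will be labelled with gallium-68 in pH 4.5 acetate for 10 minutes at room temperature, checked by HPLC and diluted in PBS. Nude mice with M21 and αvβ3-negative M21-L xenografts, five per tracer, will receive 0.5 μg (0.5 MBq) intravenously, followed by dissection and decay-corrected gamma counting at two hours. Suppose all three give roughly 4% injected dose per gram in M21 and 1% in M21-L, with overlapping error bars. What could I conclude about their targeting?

Fusarinine C is a cyclic siderophore whose three hydroxamate groups enclose gallium(III) in a very stable six-coordinate complex. Its three RGD arms bind αvβ3, while M21-L tumours provide a measure of uptake from blood supply, leakage and host tissue when the tumour cells lack that integrin.

Gamma counting follows gallium wherever it goes, so could you be counting released metal or fragments? That would require substantial loss within two hours. This chelator holds gallium well against transferrin on that timescale, cyclic RGD peptides resist proteolysis, and small hydrophilic conjugates leave the blood quickly. Your HPLC check covers incomplete labelling. Transferrin-bound gallium would also tend to accumulate in both tumours, narrowing their difference, so it is a poor explanation for a fourfold preference. The counts can reasonably be read as tracer uptake.

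You could conclude that all three tracers target αvβ3-expressing tumours, with a positive-to-negative ratio of about 4:1. Roughly 3 of the 4% injected dose per gram in M21 is attributable to the tumour cells' receptor expression. None of the linkers gives a detectable advantage in tumour uptake or selectivity at two hours, although five mice per tracer could miss a modest difference. Report the means and confidence intervals, and choose among the tracers using tumour-to-blood and tumour-to-muscle ratios, kidney and liver uptake, and ease of synthesis.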